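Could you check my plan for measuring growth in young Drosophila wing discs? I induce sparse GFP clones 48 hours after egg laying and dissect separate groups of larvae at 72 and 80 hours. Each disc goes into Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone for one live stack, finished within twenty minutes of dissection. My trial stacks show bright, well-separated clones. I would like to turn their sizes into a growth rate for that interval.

Segment the clones in three dimensions, because young discs thicken and bend, and projected area would miss part of their growth. Mount each disc under a porous membrane on spacers about 50 µm thick, and collect the full depth in 1 µm steps. Use the same acquisition settings and segmentation rules at both ages.

Your medium is fine as it stands. Young discs kept in it for many hours can slow down, possibly because of extracellular adenosine, and that is when adenosine deaminase is worth adding. Yours spend at most twenty minutes outside the animal. The growth you are measuring took place in the larva, so there is no reason to add the enzyme or run a medium comparison.

Find the mean clone volume in each disc, then average those values for each age. Calculate ln(V₈₀/V₇₂)/8 to get the rate per hour, and divide ln 2 by that rate for the doubling time. Keep egg collections short, and treat larvae as the independent replicates when estimating uncertainty.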